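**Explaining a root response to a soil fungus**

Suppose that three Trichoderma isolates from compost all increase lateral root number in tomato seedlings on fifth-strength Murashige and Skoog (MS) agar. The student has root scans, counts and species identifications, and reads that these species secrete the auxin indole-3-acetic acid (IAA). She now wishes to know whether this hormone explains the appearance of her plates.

Auxin production depends on both strain and medium. A fungus that secretes IAA in potato dextrose broth may release none that is detectable in dilute MS, even with abundant precursor, and nevertheless stimulate roots there. Neither a species' reputation nor a broth assay settles the question. The essential step is to examine every isolate in both media.

*Culture.* Inoculate potato dextrose broth and liquid MS matching the plates in strength, sugar and pH. Allow 48 hours, then share each mycelium between fresh flasks with and without 10 mM tryptophan for a second 48 hours. Prepare uninoculated controls and an IAA spike for recovery.

*Extraction.* Working in darkness, partition 30 mL of filtrate, acidified to pH 3, against 15 mL of ethyl acetate. Dry the upper phase and reconstitute it in 50 µL.

*Chromatography.* Load 5 µL on silica with indole standards. Elute with hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1), apply van Urk and Salkowski spray (1:3), and hold at 90°C for seven minutes. Probable IAA agrees with the standard in migration and hue, and increases with tryptophan. A spot agreeing only in migration may be another metabolite. Salkowski readings of whole filtrate cannot make these distinctions.

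*Bioassay.* Incubate Arabidopsis DR5::GUS seedlings with extract, solvent or IAA for 24 hours, and compare staining in leaves and roots. Even a plausible spot needs this confirmation. The living fungus is unsuitable, because it can lower the signal in primary root tips while promoting branching.

*Interpretation.* A positive confined to broth shows that the assays work and that the isolate is capable of making auxin. It leaves production on the plates unsupported, although traces, detectable by mass spectrometry, or induction by roots remain possible. It does not reveal which difference between the media is responsible. Proceed to divided plates to examine volatiles, controlling for carbon dioxide, and then to soil, where an isolate that helps on agar can severely stunt plants.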